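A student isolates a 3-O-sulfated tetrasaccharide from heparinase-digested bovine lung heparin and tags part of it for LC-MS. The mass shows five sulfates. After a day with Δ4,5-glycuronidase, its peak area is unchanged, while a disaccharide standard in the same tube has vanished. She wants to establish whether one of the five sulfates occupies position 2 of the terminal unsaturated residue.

The telling detail is that her compound is a 3-O-sulfated tetrasaccharide.

1. What does its survival establish?

It leaves the position unassigned. Such compounds often withstand active glycuronidase even without a 2-O-sulfate.

2. Which experiment addresses the position directly?

She should incubate it with Δ4,5 2-O-sulfatase alone. Losing 79.96 Da and changing retention indicates 2-O-sulfation, whereas no change suggests a free hydroxyl.

3. How can she corroborate the answer?

She should compare untagged material with references of both kinds. The sulfate shifts the maximum near 232 nm roughly 2 nm lower.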